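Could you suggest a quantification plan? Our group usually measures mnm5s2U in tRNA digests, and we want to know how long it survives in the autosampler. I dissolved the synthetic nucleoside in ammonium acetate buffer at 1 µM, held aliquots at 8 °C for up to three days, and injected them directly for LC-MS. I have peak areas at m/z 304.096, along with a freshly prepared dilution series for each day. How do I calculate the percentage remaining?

Convert each peak area to a concentration using that day's standard curve, so that instrument drift is not mistaken for decay. For a linear fit, concentration = (area − intercept) / slope. The percentage remaining is 100 times that concentration divided by the starting concentration.

This calibration can undercount mnm5s2U released from tRNA by extensive digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Some can emerge as an unidentified product 154 Da heavier, near m/z 458.1 when protonated, even when little resistant dinucleotide remains and spike recovery is good. Your vials, however, contain synthetic nucleoside in buffer. Nothing is being cleaved from RNA, so your standards match your analyte and ordinary calibration is right. You have no digestion products to add to the total.

Check that the samples fall within the linear range and that buffer blanks show no carryover. Then plot the percentage remaining against time, including the spread of any replicates. Set your holding limit at the longest tested time that stays within the loss your assay can tolerate.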